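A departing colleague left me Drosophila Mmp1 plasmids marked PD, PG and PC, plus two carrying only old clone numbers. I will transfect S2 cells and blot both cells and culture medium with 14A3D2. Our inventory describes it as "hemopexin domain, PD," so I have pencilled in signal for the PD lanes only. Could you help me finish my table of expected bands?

Add PG and PC to your positives. PD, PF and PG are one protein under three names, and PC shares the start of its tail. The domain label is also unreliable, because 14A3D2 misses PJ, which has the hemopexin domain. This points to an epitope within roughly 30 residues just beyond it.

Sequence and translate all five inserts, group identical proteins, and align them against the full immunogen, including its tail. Predict the numbered clones by whether they carry that shared stretch.

Because the epitope is inferred, check any new protein with a tagged construct beside empty vector. For anchored forms, try the tag just upstream of the GPI signal. Probe one membrane with 14A3D2 and rabbit anti-tag in two fluorescence channels. Coincident bands establish recognition, while tag alone reveals a missed isoform.

Give lysate and medium separate columns. Secreted Mmp1 should run about 9 kDa below its cellular form, whereas GPI-anchored PC should stay mostly in lysate. Unconcentrated medium may give weak bands.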